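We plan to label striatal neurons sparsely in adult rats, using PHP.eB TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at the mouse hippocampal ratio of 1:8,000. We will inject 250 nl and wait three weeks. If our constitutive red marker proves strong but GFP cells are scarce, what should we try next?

You would be judging a new target at a dose picked for an easy one, and responses below threshold look like incapacity. Proteasome researchers similarly undercount a subunit when an inhibitor dose set on the most sensitive subtype only partly blocks another.

Strong red would show good delivery, so I would suspect too little driver to start feedback. Changing serotype first could waste a workable vector.

Requirements vary widely: mouse Purkinje cells need about 1:30, which is 30–300 times more driver than hippocampus. I can't give you a figure for rat striatum, so test 1:1,000, 1:100 and 1:10. Keep the amplifier at 60%, because activation declines nonlinearly with genomes per cell, then refine around the ratio giving separate arbors.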